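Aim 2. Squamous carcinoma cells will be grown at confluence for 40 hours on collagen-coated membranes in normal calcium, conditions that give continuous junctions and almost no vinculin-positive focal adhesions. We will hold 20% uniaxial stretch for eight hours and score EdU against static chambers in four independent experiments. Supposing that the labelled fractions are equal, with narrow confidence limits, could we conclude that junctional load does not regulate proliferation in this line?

Review. The inference treats a manipulation of the whole cell as though it touched one component. An unchanged output shows only that all the effects sum to about zero. They might be absent, or they might be opposed, and precision can't distinguish these cases.

The membrane pulls on matrix contacts as well as junctions. The vinculin pattern seems to make those contacts negligible, but such cells can still activate focal adhesion kinase (FAK) when stretched. Because FAK promotes proliferation, it probably covers up an inhibitory signal from the junctions, and you would be rejecting a mechanism that was working. This explanation is unproven, and laboratories' results are mixed, so treat it as an alternative to test.

As written, the aim could establish only that stretch has no net effect. To say anything about junctions, compare stretched and static cells while FAK is inhibited, and do the knockdown under that inhibition too. Include vehicle, PF-573228, and PF-573228 with either control or α-catenin knockdown. Apply the drug, initially at 10 µM, two hours beforehand and throughout, and verify activation and blockade by basal phospho-Tyr925 staining. A decrease that appears with the drug and requires α-catenin would support junctional inhibition, which you should confirm by blocking FAK a second way.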